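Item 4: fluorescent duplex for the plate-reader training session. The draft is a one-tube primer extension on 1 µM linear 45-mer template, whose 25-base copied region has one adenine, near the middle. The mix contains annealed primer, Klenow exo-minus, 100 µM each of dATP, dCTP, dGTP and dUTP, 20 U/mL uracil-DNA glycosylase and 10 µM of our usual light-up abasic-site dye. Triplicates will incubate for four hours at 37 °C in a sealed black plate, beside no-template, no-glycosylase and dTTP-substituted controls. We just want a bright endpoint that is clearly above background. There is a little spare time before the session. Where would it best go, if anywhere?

One adenine in the copied region means one uracil per product, so the ceiling is 1 µM of abasic sites. That is ordinarily a comfortable concentration for a plate reader, and the dye is in tenfold excess. Each nucleotide is also well above what a 25-base extension needs.

Uracil is present in two forms, though, with a hundred times more in the free nucleotide than could ever enter DNA. If the glycosylase attacked both, it would destroy the supply. It requires uracil within a DNA strand, however, so the dUTP pool is safe, and Klenow exo-minus readily accepts dUTP in place of dTTP.

Nor is uracil at a growing end equivalent to uracil inside a finished duplex. An abasic primer terminus would extend poorly, which might argue for adding the glycosylase later. But a 3′-terminal uracil is a very poor substrate for it, and at these nucleotide concentrations the polymerase should move on quickly. With only one incorporation site, there are no repeated opportunities to stall. The lesion also forms in the new strand, so the template being read stays intact.

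Would the product survive until reading? The site has about a dozen base pairs on one side and those plus the primer on the other, which should hold the duplex together at 37 °C. Abasic sites can cleave, but ordinary uracil-DNA glycosylase has no lyase activity, and four hours in a normal polymerase buffer should leave most of them intact.

Dye brightness can vary with the opposing and flanking bases, so I cannot promise a particular fold increase. Still, this is the group's usual dye, and the goal is only a clear difference. Fluorescence from ordinary duplex would appear in the no-glycosylase and dTTP wells, while the no-template wells cover the reagents and primer. Sealing limits the evaporation that might otherwise distinguish edge wells from central ones.

I see nothing that staged additions or an extra titration is likely to improve for a training demonstration. Run item 4 as drafted and leave the spare time free.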